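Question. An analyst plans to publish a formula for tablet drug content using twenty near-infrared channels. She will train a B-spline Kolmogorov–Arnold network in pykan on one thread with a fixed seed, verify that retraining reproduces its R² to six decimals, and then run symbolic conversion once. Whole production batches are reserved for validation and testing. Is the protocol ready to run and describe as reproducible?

Model answer. Overfitting is the familiar concern, but the reserved batches would expose it.

Her verification stops one stage short of the product, and the unchecked stage selects among alternatives. Selection is discontinuous, so inputs that agree almost perfectly can still lead to very different outputs.

Here training is checked, whereas the assignment of elementary functions to edges is not. That assignment and its fitted constants probably amplify floating-point differences, and using one thread is no cure. She could certify a procedure that gives readers an unusable formula.

The protocol needs extending, because a reproducible network does not establish a reproducible equation. She should run about ten seeds, then make about six identical runs for at least three, including the worst and the one to be published. Repeats should cover shared and fresh processes, with every formula saved. Each needs a validation accuracy and a fidelity score, its R² against the network's predictions. She should report the chosen coefficients and the failure count, giving within-seed and between-seed ranges separately.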